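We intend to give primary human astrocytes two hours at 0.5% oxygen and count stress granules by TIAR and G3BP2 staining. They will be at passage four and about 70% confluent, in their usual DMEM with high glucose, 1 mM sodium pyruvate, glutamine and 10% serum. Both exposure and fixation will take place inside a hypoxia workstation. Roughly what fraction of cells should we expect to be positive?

Granules dissolving on return to air is the usual concern, but fixing inside the workstation removes it.

What makes a forecast hard is that the challenge takes place in a mixture formulated for healthy growth. Such mixtures can shield cells from a stress or blunt their reaction, and then the count says as much about the bottle as about the cell type.

Yours includes pyruvate, at a level that can prevent hypoxic granules in glioblastoma cells. Scavenging of oxidants is a plausible explanation, but it hasn't been established. I therefore suspect that you will see few positive cells, although I can't give a figure for astrocytes. A low count would not show that they lack the response.

In pyruvate-free medium, most glioblastoma cells can form granules within one to two hours, so give your astrocytes the same opportunity. An hour before exposure, rinse some wells into the pyruvate-free version of your DMEM, keeping the glutamine and serum. Give a second set that medium with 1 mM pyruvate added back, leave a third unchanged, and match each with normoxic wells. If pyruvate is masking a response, only the hypoxic wells without it should rise clearly.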